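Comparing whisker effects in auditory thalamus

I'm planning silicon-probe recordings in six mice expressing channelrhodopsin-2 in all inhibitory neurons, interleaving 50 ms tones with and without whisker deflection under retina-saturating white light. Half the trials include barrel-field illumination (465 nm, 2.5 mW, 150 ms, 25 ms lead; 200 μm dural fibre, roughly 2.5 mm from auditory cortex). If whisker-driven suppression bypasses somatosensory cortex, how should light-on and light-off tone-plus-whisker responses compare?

I start with what the light does: driving inhibitory neurons should silence the barrel field's excitatory output, including its descending projections. A route that bypasses this cortex should keep suppressing the thalamic tone response regardless.

My first concern is whether the light also silences auditory cortex, whose feedback could change thalamic responses independently of the whiskers. Blue light falls off steeply over a few hundred micrometres of tissue, and at a few milliwatts I would expect functional inhibition to extend roughly a millimetre or somewhat more. Substantial silencing 2.5 mm away is unlikely. The tone-only trials with illumination would reveal any such shift, as well as any tonic effect of removing barrel output. A visual response to the fibre should be well masked by the saturating white light.

Next I wonder whether silencing could be too weak or brief, leaving suppression intact and imitating a bypass. Inhibition develops within roughly 10 ms, so a 25 ms lead is adequate, and the light continues for 75 ms after the tone ends. Rebound therefore falls outside the tone response window, assuming the deflection accompanies the tone. The power is reasonable for suppressing the local cortical depth, although a recording from deep layers of the stimulated whiskers' barrels would strengthen a claim based on an unchanged response.

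If suppression bypasses somatosensory cortex, I expect light-on and light-off tone-plus-whisker responses to be about equal, with both reduced by a similar amount relative to their matching tone-only responses. If barrel cortex is required, the light-on response should instead rise towards the tone-only level, with partial recovery suggesting a partial contribution or incomplete silencing. I would report the change in whisker suppression between light conditions, and read preserved suppression specifically as independence from the barrel field, since that is the region being silenced.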